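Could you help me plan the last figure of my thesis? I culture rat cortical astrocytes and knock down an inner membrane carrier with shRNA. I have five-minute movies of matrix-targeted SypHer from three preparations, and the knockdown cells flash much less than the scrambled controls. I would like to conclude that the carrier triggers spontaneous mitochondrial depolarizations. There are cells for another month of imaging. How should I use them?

Every flash requires both a drop in membrane potential and a matrix pH response to that drop. Your flash rate is therefore the drop rate multiplied by the fraction that respond, called coupling. Your astrocytes could be depolarizing normally with hardly a flash.

Spend the month recording SypHer and low-nanomolar TMRM simultaneously, at one frame per second or faster. Using only TMRM, find abrupt dips that clear the noise and recover, treating a synchronous region as one event. Then ask whether SypHer stayed in focus there and rose above noise within a frame of onset. Work out drops per minute for every cell, and coupling for those with drops. Aim for 60–200 drops per group across three or more preparations.

Fewer drops would support your triggering idea. An unchanged rate with poor coupling would implicate the pH response. Repeat both measurements after restoring an shRNA-resistant carrier.

Not every lab finds this relationship, so first check that control astrocytes reach roughly 90% coupling and that both groups have adequate TMRM signal and SypHer range.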